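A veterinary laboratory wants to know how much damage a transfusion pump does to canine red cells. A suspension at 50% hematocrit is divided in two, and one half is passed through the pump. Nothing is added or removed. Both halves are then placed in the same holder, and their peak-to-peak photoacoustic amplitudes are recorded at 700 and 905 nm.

The unpumped half provides a baseline. Although both halves contain equal hemoglobin, their signals need not match, because near-infrared amplitude in concentrated blood falls roughly in proportion to lysis. Normalize each amplitude by fluence and gain, then solve P = εHb·a + εHbO2·b at both wavelengths, using tabulated extinction coefficients. The sum T = a + b tracks intact cells, so the lysed fraction is approximately 1 − T(pumped)/T(unpumped). Evidence for this relation is limited, and it can overstate heavy damage, so calibrate it with known mixtures of canine cells and their lysate.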